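A reagent added to help a process can consume the very thing that another reagent needs. Chemists meet this when using iodine to join a thiourea to a secondary amine. The reaction requires a base, but the base tetramethylpiperidine is itself a secondary amine. It seizes some of the reactive intermediate, making side products and lowering the yield. Its job title does nothing to stop it from competing.

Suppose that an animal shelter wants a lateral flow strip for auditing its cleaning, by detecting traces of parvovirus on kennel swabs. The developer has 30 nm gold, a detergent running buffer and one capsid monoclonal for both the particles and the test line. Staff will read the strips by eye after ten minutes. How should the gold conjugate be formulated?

Two components with different duties again have the same chemical appetite, so one's gain can be the other's loss. The capsid's epitopes correspond to the intermediate, the test line to the intended amine, and the gold-bound antibody to the meddling base. Meeting the virus first, it can apparently cover so many epitopes that labeled virus flows past the line. A dirty kennel would pass inspection.

The chemist switches to a base that cannot compete, and an antibody to a separate epitope would be the equivalent. With only one clone, the remedy lies in dosing. Extra antibody per particle and extra conjugate per strip can each weaken the line, despite washing and despite the capsid's many repeats. Laboratories report opposite trends, however, with the best optical density near 0.5 for some strips and 4–6 for others.

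The developer should therefore vary both together, crossing 0.5, 1, 1.5 and 2 times the minimum salt-stabilizing loading with optical densities from 0.5 to 8 at one volume. After duplicate runs of weakly positive and blank swab extracts, the choice is the strongest stable formulation that leaves blanks clear.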